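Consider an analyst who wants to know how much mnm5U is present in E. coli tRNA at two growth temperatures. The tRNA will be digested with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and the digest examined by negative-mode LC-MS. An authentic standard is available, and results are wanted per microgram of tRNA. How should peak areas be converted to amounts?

Calibration against a nucleoside standard measures the free nucleoside, so the first consideration is whether digestion delivers the target in that form. For some wobble uridines it does so only in part. With these enzymes, mnm5s2U and its geranyl and seleno relatives leave a few percent as resistant dinucleotide and an unknown share as a product 154 Da heavier than the nucleoside. Their free-nucleoside amounts are lower bounds until those forms prove negligible or are accounted for.

The target here, however, is mnm5U, which carries oxygen at position 2. Neither extra form appears for it, and ordinary calibration is appropriate even when affected nucleosides are present in the same digest.

Prepare a dilution series of the standard that spans the expected sample concentrations, and fit peak area against amount injected. For each sample, subtract the intercept from the mnm5U peak area and divide by the slope. Then divide by the micrograms of tRNA represented in the injection. Report these values as the mnm5U content, and compare the two temperatures directly.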